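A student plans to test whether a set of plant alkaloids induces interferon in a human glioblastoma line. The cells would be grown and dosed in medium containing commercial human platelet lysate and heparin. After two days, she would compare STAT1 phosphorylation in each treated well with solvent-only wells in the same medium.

**Why might her controls mislead?**
Such medium raises STAT1, STAT2 and IRF3 phosphorylation in untreated DBTRG-05MG glioblastoma cells, so she should suspect it in hers. My money is on an interferon response to the lysate, though heparin or missing serum could help it along.

**Would less lysate solve it?**
She cannot count on that, as DBTRG-05MG remains activated at 2.5%.

**What should she do?**
She should use 10% fetal bovine serum without lysate or heparin throughout, checking any lysate-grown stock against never-exposed cells before dosing.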